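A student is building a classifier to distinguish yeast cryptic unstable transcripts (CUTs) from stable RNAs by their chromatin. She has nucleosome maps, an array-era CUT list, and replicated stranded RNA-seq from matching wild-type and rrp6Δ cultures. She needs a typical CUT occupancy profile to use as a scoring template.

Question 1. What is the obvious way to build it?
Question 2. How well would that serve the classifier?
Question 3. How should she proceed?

Answer 1. Most people would average occupancy across every listed CUT.

Answer 2. It could serve poorly. Mislabelled stable RNAs can contribute their 3′ depletion, making the template reward the very transcripts it should reject.

Answer 3. She should verify the labels first. Using replicate-averaged coverage per ten million mapped reads, she computes (mutant + 1)/(wild type + 1) along each entry and confirms those consistently about twofold up or more. She then profiles confirmed and unconfirmed entries separately and builds the template from the confirmed group, disregarding features concentrated in the other.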